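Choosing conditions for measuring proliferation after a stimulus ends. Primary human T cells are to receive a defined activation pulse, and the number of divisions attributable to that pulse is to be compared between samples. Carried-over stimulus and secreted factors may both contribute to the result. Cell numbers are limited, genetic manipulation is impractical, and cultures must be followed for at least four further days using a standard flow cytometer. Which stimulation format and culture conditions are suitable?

Use magnetic anti-CD3/CD28 beads for the pulse, then remove them and culture with anti-IL-2, blocking anti-CD25 and a fixed dose of added IL-2. Beads can be withdrawn at a defined time, whereas soluble antibodies remain bound after washing.

Label purified cells, ideally naïve, with 2 to 5 µM CellTrace Violet and stimulate at one bead per cell with 100 U/ml IL-2 for a fixed 42 hours. Disperse clumps, apply the magnet twice, wash twice and replate at about 10,000 cells per 200 µl. Add azide-free anti-IL-2 (MQ1-17H12, 5 µg/ml) and anti-CD25 (basiliximab, 1 µg/ml), plus 31.6 U/ml IL-2. Blockade alone can kill most cells before day four. This dose exceeds what the antibodies neutralise, but with CD25 blocked it preserves survival with little effect on division. Revalidate it for other antibodies, memory cells or weaker stimulation.

Harvest replicate wells at removal and daily thereafter, using a viability dye and counting beads. Duplicates need about 100,000 cells per condition. Divide the count in generation i by 2^i before calculating mean division, so that prolific founders are not overweighted. Pilot against blockade alone, lowering the IL-2 dose if division increases. Include unstimulated cells in IL-7, and isotype controls without added IL-2 to reveal effects of secreted IL-2.

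Plate-bound anti-CD3 and anti-CD28, ended by transfer to fresh wells, are preferable if bead removal loses too many cells. If IL-2 still alters division, pilot IL-7 at 1 to 10 ng/ml or 10 to 20 µM Q-VD-OPh instead. Saturating IL-2 without blockade also evens out secretion differences, but measures cytokine-supported expansion.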